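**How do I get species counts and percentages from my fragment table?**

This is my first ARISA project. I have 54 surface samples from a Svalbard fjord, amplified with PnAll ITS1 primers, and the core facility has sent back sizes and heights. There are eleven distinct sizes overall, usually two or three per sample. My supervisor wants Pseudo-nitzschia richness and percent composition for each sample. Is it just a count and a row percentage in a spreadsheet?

**Best answer:** Start by establishing which of your eleven sizes really are Pseudo-nitzschia. PnAll picks up Fragilariopsis oceanica too, at 190 bp, and it is common in Arctic water. With only one or two real species present, that extra peak inflates richness by 50–100% and drags down all their row percentages.

Run sequenced products to find your sizing offset, and keep single-base bins. Known targets are pungens (142), obtusa (147), seriata (150/151, with australis also at 150), delicatissima (168), arctica (178) and granii (180). Those sizes apply to Alaskan waters, so sequence your common peaks to verify them for Svalbard.

Then label each column "target", "F. oceanica" or "unassigned". Don't call unknowns "Pseudo-nitzschia sp.", because they could belong to other polar genera.

Richness is the number of target species, counting seriata once, and adding unknowns gives an upper estimate. Composition is 100 × target height / summed target heights, and is undefined without targets. Show the other two categories as percentages of total signal. Finally, try including unknowns in the denominator, and sequence any that change your story.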